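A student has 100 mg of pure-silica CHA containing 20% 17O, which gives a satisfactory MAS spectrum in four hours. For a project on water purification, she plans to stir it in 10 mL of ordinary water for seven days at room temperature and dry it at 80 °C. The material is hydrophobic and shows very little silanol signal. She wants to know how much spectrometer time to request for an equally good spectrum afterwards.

The 17O signal per milligram follows the framework's isotope content, and liquid water changes that content even in hydrophobic zeolites. A little water enters, probably gathering at defects, and bonds break and re-form with new oxygen. Undetectable silanols offer no protection, and diffraction and 29Si spectra may barely change. Simply booking four hours again would overlook this.

First, check that water is in excess. It holds about 550 mmol of oxygen against the solid's 3.3 mmol, so its 17O fraction, xw, stays close to zero.

Second, balance the isotopes. If a fraction f of the oxygen is replaced, the initial enrichment x0 becomes x = (1 − f)x0 + f·xw. Here that is approximately (1 − f) × 20%.

Third, estimate f. A week of stirring replaces roughly 10–50%, depending on the framework, with CHA at about 40–50%. She should expect only 10–12% enrichment to remain. This size is inferred from uptake in few preparations, and it should not be scaled linearly with time.

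Fourth, convert to scans. At equal mass, the signal falls to 1 − f of its former value. Signal-to-noise grows as the square root of the scan count, so she needs 1/(1 − f)² times as many scans. Four hours becomes roughly 11–16 hours.

Fifth, reconsider the handling. The best choice is to use unlabelled CHA for the aqueous work and keep this batch dry. If she must wet it, she should first test a small portion with identical duration, agitation and drying.

Finally, measure the outcome. She should compare the dried powder's mass-normalised, short-flip-angle 17O intensity with a known standard, allowing several percentage points of uncertainty, and calculate f = (x − x0)/(xw − x0). Triple-quantum MAS confirms that the remaining label is in the framework. Diffraction and 29Si NMR separately check for damage, which stirring can cause in CHA.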